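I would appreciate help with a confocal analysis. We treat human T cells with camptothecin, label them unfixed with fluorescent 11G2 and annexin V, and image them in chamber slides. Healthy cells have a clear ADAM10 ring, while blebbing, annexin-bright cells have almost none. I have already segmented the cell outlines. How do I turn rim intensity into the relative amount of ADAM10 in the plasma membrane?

You will need a second probe before making that conversion. An apoptotic T cell can lose nearly all 11G2 labeling while its ADAM10 becomes more active. The phosphatidylserine that makes your cells annexin-bright probably pulls the antibody's binding site too close to the bilayer. This affects a microscope just as it does a cytometer, however good the segmentation.

First, choose an antibody to another part of the ectodomain, or use an extracellular tag. Confirm specificity with knockout cells, and check that it agrees with surface biotinylation and denaturing blots of sorted live and apoptotic cells.

Then label parallel wells in the cold with that probe or 11G2, adding a viability dye to reject leaky cells. For each probe, subtract the appropriate background and divide apoptotic rim intensity by live rim intensity.

Rings that persist only with the new probe support masking. Similar fading with both supports departure from the surface, and following prelabeled ADAM10 can test for internalization. Keep both possibilities open, since evidence for masking is indirect. Your current images measure only accessible 11G2 epitope.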